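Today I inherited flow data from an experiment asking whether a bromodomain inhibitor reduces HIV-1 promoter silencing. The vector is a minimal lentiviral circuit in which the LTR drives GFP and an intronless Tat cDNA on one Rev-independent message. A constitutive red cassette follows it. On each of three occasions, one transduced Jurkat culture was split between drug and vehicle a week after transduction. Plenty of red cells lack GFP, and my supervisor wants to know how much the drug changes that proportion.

Most people would start by dividing double-positive cells by all red cells and comparing drug with vehicle. Before I do, I should think about when that reading misleads.

The trouble comes in reporters that retain the viral splicing layout and carry their constitutive cassette between the coding exons of tat and rev. Both proteins can then run short, leaving cells dark because of the design. The remedy there is to move the cassette beyond the second exons, even though Nef is lost. Not every lab sees the defect, so anyone with that layout should measure tat/rev RNA against the parent.

Our Tat comes from a cDNA, however. There is no tat/rev intron for the cassette to occupy, and the green message needs no Rev. Inoculum would matter if I were comparing separate infections, since more virus means fewer silent cells, but each pair here came from one culture.

The ordinary calculation is therefore right. I will gate live singlets, calculate the active fractions, and report the mean of the three paired differences with its confidence interval.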